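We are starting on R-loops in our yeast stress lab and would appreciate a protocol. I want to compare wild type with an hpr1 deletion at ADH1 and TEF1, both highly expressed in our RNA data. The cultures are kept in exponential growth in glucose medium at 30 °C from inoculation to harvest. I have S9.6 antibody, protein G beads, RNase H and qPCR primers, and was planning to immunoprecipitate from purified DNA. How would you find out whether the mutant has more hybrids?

Your planned assay, DRIP, is the right one. I would change it if you were examining genes turned on within minutes, where it can miss hybrids that probably do not withstand extraction. That situation calls for crosslinking cells and precipitating tagged RNase H1. Your genes are constitutively transcribed and your growth conditions never change, so proceed normally.

1. Grow at least three independent cultures per strain to OD600 0.5. Match their density at harvest, since the mutant may grow more slowly. Pellet and wash cold.
2. Make spheroplasts, lyse with SDS and proteinase K, and extract with phenol-chloroform. Precipitate with ethanol and dissolve gently in TE, without vortexing.
3. Digest overnight at 37 °C with restriction enzymes that do not cut inside your amplicons. Confirm digestion on a gel and clean up the DNA.
4. Divide each preparation in two. Incubate one half with RNase H and the other with buffer alone. This is your most important control, because S9.6 can also bind double-stranded RNA, and only RNase H-sensitive signal should count as hybrid.
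5. Dilute equal amounts of DNA into 10 mM sodium phosphate pH 7.0, 140 mM NaCl and 0.05% Triton X-100. Set aside 2% as input and rotate the remainder with S9.6 overnight at 4 °C.
6. Collect on protein G beads for two hours at 4 °C, then wash three times in the same buffer.
7. Release the DNA with SDS and proteinase K. Purify the precipitates and inputs into equal volumes.
8. Amplify both gene bodies and an intergenic region. With efficient primers, percent input is roughly 2 × 2^(Ct_input − Ct_IP).

Plot each culture beside its RNase H-treated partner. Consistently higher recovery in the mutant, above intergenic background and removed by RNase H, supports hybrid accumulation. Measure both transcripts from the same cultures too, because losing Hpr1 can reduce transcription, which affects how you interpret the difference.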